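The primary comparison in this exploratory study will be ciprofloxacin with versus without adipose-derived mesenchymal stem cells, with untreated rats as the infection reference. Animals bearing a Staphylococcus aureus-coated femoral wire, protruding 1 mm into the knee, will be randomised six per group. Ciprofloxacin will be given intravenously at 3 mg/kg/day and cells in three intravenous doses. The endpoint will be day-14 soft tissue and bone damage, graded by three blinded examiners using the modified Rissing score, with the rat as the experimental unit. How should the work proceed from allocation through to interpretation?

Let's follow the damage from the wire to the score. We start with bacteria on steel, so we prepare the wires together, count the load on spare ones, and allocate rats after implantation, spreading groups across surgery days. The protruding millimetre could itself irritate the knee. To distort our comparison, that injury would have to differ between groups or overwhelm the infection damage. With consistent placement, it should be a small shared background.

Next we follow the treatments. Ciprofloxacin at 3 mg/kg/day is modest and unlikely to sterilise a biofilm, while many intravenous cells will lodge in the lungs. Could everything then reach the top of the scale? That would require severe destruction in nearly every treated rat, which we have no particular reason to expect, and the untreated group will show us the available range. Residual infection leaves room for added benefit, and cells can act systemically, so our comparison doesn't depend on engraftment.

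Finally, tissue becomes a number. The Rissing score captures visible abscess formation and destruction, but leaves behind bacteria surviving on the wire. Cells might reduce inflammation without reducing infection. That would matter for a claim of clearance, but our stated endpoint is damage, which the score measures directly.

So we can proceed as planned. We randomise the eighteen rats, match handling with vehicle injections, and fix the dosing times, humane endpoints and treatment of early deaths beforehand. On day 14, the three examiners grade coded specimens independently, and we take one median per rat. We compare combination with ciprofloxacin alone using an exact rank test, showing every score and an effect estimate with its interval. Untreated rats establish disease severity. Lower combination scores would be preliminary evidence that adding cells reduces damage under this regimen, without establishing synergy or eradication, while a null result with six per group would leave moderate benefit open.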